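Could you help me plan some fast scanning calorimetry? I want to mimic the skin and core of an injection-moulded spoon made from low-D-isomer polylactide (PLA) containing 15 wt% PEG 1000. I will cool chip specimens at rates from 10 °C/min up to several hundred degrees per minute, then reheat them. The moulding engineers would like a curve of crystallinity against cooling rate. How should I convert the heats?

Take X-ray patterns after each cooling program, before reheating, using microfocus diffraction if necessary. Match the (110)/(200) and (203) positions to neat PLA crystallized at 85 °C (α′) or 140 °C (α).

At 10 °C/min, your blend forms α despite a sub-100 °C peak and a pre-melting exotherm. Assuming α′ overstates crystallinity by roughly 30% relative. Faster cooling could change the form, and reheating needs its own assignment.

Divide cooling heat per gram of PLA, integrated to T (°C), by 45.7 + 0.74T − 0.0011T² J/g for α, or 24.8 less for α′. Wherever diffraction is unavailable or ambiguous, give the engineers both values as bounds.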